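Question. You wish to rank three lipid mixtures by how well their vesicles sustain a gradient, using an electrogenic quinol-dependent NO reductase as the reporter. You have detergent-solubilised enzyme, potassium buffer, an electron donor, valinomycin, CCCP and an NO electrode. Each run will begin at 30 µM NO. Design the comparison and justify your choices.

Model answer. Tighter vesicles should accelerate more when uncoupled, so the ranking rests on a difference produced by an added chemical. Such a difference includes everything the chemical affects, intended or otherwise. Catalase, used to destroy peroxide in honey, also blunts a second antibacterial compound, and so can inflate the activity assigned to peroxide.

An ionophore might similarly act on the reporter as well as the gradient. Only measurement can give the direction, and valinomycin is known to inhibit one reductase of this kind. That would lower the ratios and could make usable lipids seem leaky.

I would therefore assay the enzyme in detergent, where there is nothing to uncouple, with each ionophore and both together at working concentrations. I would choose a protonophore that leaves the rate equal to the solvent control, starting with 10 µM CCCP, and use it alone. For each mixture, I would record separate coupled and uncoupled traces until the NO is gone. Since NO above about 20 µM can preferentially inhibit uncoupled enzyme, I would rank by uncoupled over coupled rate at one shared concentration near 5–10 µM.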